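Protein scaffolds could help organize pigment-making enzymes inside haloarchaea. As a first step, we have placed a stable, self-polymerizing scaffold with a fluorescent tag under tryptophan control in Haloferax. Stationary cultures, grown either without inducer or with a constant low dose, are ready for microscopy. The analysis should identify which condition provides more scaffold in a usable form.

Conditions will be compared by spot number, area and background-corrected brightness under shared, nonsaturating settings. The fraction of cells with spots could tie, because leakage can create several small spots about tenfold fainter than a single induced focus.

Brightness alone will not establish usability. Both cultures will be diluted, with treatments unchanged, and imaged at 0, 6, 12 and 18 hours. Faint spots should disperse within about 12 hours. Lasting bright foci will count as suspected aggregates and prompt weaker or briefer induction. Evidence beyond tagged FtsZ1 is lacking, so these measurements will also test our expectations.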